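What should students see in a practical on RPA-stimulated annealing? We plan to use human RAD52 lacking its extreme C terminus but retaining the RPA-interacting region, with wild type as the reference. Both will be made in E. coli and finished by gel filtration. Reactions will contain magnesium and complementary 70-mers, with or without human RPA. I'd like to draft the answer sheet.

Best answer: Most people would ask whether the truncation removes the RPA contact, but you have kept that region.

Your prediction also depends on the shortened chains assembling as the full ones do. A protein can keep a functional site yet lose the associated behavior, because more of it ends up in an unresponsive type of complex.

In RAD52 preparations, open rings can be stimulated by RPA while closed rings are not, and your deletion can tip the balance toward closed. The class may therefore see slower annealing and less stimulation, and wrongly decide that the tip is needed to cooperate with RPA. This isn't assured: results are mixed across labs, and even wild type may come out entirely closed.

Check both batches before writing the answers. A gel won't distinguish the forms, so use Resource S at pH 7.0 with a 0.2–0.6 M NaCl gradient, and have electron microscopy confirm whether the early peak contains open rings. If it does, give students the open pool of each protein. Rehearse with about 0.3 nM strands and RPA, titrating from below one ring per strand because excess RAD52 inhibits. With the forms matched, the truncation may well anneal like wild type.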